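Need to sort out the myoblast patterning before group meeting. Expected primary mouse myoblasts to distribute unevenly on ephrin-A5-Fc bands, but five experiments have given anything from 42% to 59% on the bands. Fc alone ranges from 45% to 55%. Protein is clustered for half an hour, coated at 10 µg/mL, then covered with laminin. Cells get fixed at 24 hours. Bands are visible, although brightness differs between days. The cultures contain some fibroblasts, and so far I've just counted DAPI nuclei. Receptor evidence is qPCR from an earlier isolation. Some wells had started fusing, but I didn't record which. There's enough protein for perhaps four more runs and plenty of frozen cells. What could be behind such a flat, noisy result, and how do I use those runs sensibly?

My best bet is that variable cultures and coating are obscuring any response, since fibroblasts dilute DAPI counts and fusion clusters nuclei. The myoblasts might also simply not respond.

1. Before spending protein, restain old wells for desmin and count only single myoblasts, then check EphA expression in the current stock.
2. For run one, use sparse, preplated cells in growth medium, fixed at 6 and 24 hours. Include Fc controls, known responsive neurons and anti-Fc staining to check coating.
3. In run two, compare 10 and 50 µg/mL, each with matched Fc, using less laminin, which can override repulsion. The higher dose is worth testing because one that repels neurons may not be enough for myoblasts.
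4. Use the last two to repeat the best condition on separate thaws.

If neurons respond and myoblasts stay flat at both doses, report no preference under these conditions. For group meeting, the result is inconclusive.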